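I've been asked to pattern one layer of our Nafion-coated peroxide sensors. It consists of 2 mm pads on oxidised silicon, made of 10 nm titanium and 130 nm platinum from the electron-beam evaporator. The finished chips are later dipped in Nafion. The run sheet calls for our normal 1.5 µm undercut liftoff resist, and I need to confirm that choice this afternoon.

Seeing Nafion makes me consider 15–20 µm resist. That is the starting point when Nafion itself is spun on and lifted off, because tens of micrometres of liquid can drown low walls and dry into a connected sheet. My layer, however, is evaporated metal. It has no wet stage, and the resist will be gone before the dip. The relevant thickness really is 140 nm, for which 1.5 µm with an undercut is ample. I'll approve the sheet, evaporate the metals and lift off as usual.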